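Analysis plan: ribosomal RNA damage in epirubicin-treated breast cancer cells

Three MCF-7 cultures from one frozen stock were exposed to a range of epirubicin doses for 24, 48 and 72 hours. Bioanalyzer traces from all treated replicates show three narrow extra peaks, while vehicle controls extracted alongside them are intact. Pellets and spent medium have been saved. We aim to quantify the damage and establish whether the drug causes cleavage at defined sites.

A quick report of site-specific cleavage could credit the drug with a pattern shaped by Mycoplasma. Chemotherapy typically gives diffuse rRNA fragments in clean cells, and infection can replace them with sharp bands. Our replicates would share any infection, and intact controls do not exclude it.

We will therefore first test the saved material by Mycoplasma PCR, inferring no mechanism meanwhile. If it is positive, we will repeat the series in verified clean cells. A switch to diffuse fragments will implicate infection. We will pursue cleavage only if the peaks occur in clean cells, as they might through apoptosis.

Disruption will be scored as total abnormal area, including diffuse signal, divided by the combined 28S and 18S areas, using fixed boundaries and normalizing to matched controls. Doses should leave more than about 5 ng/µL of RNA, and unscorable samples will be reported.

Northern blots probing both ends of 28S will check fragment origin. Counts below starting numbers, failed drug-free regrowth and increased sub-G1 DNA will confirm death. Disruption in clean cultures will be reported without assigning a nuclease.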